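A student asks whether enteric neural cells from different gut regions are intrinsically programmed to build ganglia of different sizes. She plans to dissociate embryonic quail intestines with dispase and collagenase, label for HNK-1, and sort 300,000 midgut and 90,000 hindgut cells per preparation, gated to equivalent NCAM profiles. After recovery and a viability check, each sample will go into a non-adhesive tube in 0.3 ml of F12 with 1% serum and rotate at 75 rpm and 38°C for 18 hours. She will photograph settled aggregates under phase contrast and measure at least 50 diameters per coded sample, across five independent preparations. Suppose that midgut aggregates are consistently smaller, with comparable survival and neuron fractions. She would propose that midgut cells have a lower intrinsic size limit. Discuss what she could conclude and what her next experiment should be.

A freshly sorted cell in one of these tubes spends its first hours replacing damaged surface proteins and bumping into neighbors. Enzyme damage could alter its stickiness, but both populations receive the same digestion and recovery, with equivalent NCAM profiles. Comparable survival and neuron fractions also make selective death or differentiation unlikely explanations, so I would set those aside.

The surroundings do differ, however. A midgut cell sits among a million cells per milliliter, while a hindgut cell sits among 300,000, so it initially meets partners roughly three times as often. My first thought is that this explains the result, but I need to check the direction. More collisions and more available material should ordinarily produce larger aggregates, or similar ones if shear sets the ceiling. Midgut aggregates are smaller despite that advantage, so collision frequency alone tends to strengthen her case.

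Crowding has other consequences over 18 hours, though. Each midgut cell has less than a third as much low-serum medium, and its neighbors acidify and condition that medium faster. It could respond by becoming less adhesive or less motile without dying or changing its neuronal identity. Any secreted factor that limits aggregation would also accumulate faster, even if both populations made it identically. I also cannot tell from one endpoint whether midgut aggregates have stopped growing or are merely growing slowly.

She can conclude that midgut cells form smaller aggregates under these conditions, which suggests a regional difference without establishing an intrinsic limit. I am fairly sure collision frequency is not responsible, but less sure about the medium and timing. Her next experiment should repeat the assay with two changes: test both regions at both densities in the same volume, pooling hindguts as needed, and measure at several times extending beyond 18 hours. A lower midgut plateau at both densities would support an intrinsic limit in culture, although its relevance to ganglia in the gut would remain an inference.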